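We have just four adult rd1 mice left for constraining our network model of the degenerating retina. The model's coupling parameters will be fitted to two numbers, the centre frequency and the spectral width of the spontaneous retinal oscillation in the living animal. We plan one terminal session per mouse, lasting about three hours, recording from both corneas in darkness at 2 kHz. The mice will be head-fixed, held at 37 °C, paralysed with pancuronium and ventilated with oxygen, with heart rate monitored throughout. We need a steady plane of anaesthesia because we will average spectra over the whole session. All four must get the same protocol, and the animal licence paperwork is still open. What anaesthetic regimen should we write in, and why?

Start with where the anaesthetic goes. It reaches the brain, but the same blood supplies the retina, so your two numbers will describe a drugged circuit. The rd1 rhythm is thought to arise among AII amacrine and ON cone bipolar cells, and to depend on their gap junctions, sodium channels and resting potential.

Isoflurane is the obvious way to hold a steady plane for three hours. However, volatile agents can affect sodium and potassium channels, strengthen inhibition and weaken electrical coupling. You could get a very steady but altered rhythm, and the model would absorb the drug effect into its coupling parameters. Barbiturates and propofol also strengthen inhibition, while urethane acts on several channel types.

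Ketamine mainly blocks NMDA receptors, on which the core oscillator should depend little. Xylazine adds analgesia and, although not inert in the eye, has less obvious access to that mechanism. Repeated boluses would be a problem, because a wandering frequency becomes a falsely broad peak when averaged. An infusion largely avoids this.

Pancuronium should scarcely enter the retina, and your temperature control removes another source of drift. Paralysis does hide waking, though, and pancuronium makes heart rate a less reliable warning, so adequate depth must be established beforehand.

Finally, the cornea picks up the heartbeat as well as the retina. A mouse heart can beat near ten hertz, right where you expect the rhythm. Xylazine will slow it, but its harmonics may still land there.

I would write in ketamine and xylazine, with induction at about 100 and 10 mg/kg, followed by continuous intravenous infusion at rates agreed with your veterinarian. Confirm absent withdrawal reflexes on a stable infusion before paralysing, with extra anaesthetic specified for any cardiovascular sign of lightening. Also save the ECG waveform alongside the corneal signals, so that cardiac contamination can be subtracted. I am fairly confident that this is a better choice than isoflurane, but much less sure that the resulting numbers will equal those of an awake mouse.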